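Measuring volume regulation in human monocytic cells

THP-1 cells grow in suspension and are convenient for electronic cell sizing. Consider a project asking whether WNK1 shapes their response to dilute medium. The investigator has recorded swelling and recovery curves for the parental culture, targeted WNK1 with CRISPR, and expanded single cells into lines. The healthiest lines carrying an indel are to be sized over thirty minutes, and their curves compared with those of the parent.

Normal curves could wrongly suggest that WNK1 is dispensable, because the surviving lines may all retain a functional allele. In immortalized mouse macrophages, complete loss appears to be selected against, probably through NLRP3-driven pyroptosis. THP-1 cells possess this pathway too. Therefore, edit a derivative lacking NLRP3, ASC or caspase-1, verify complete loss by sequencing and immunoblotting, and draw controls from that derivative. About a fifth of clones are null in such mouse lines, but the human case is unproven, so compare yields from both backgrounds. Work requiring the inflammasome calls for conditional deletion without subsequent cloning.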